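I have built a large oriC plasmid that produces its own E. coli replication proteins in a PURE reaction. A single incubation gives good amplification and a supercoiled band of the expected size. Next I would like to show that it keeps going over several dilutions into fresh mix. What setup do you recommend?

Add 8% (w/v) dextran 200,000 to your reaction and dialysis buffer from the first round onward. Plain mix lets smaller, faster replicators emerge, probably from broken and religated plasmids. Reducing their formation can be enough, so try this before building compartments.

At each transfer, dilute by the full-length supercoiled amplification factor. Maintain a no-dextran comparison through round three or later, watch for smaller bands, and sequence at the end. Expect stability for a few rounds near 50 kb. Larger plasmids, longer runs and rescue of already contaminated pools remain untested.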